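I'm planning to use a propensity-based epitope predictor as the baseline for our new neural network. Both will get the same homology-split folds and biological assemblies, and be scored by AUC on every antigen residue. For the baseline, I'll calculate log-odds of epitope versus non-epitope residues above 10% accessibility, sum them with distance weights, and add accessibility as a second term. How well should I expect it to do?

Look at how the population used to fit your baseline differs from the one used to judge it. It learns only a fine distinction, between similar candidates, and then sits a test in which many of the marks go to a coarse one. Any method trained that way risks looking weaker than it need be.

The fine distinction here is epitope versus other surface, and the coarse one is surface versus core. Summed propensities get much of their performance from the latter. As a rough guide, expect an AUC in the mid-0.6s from your sum, where an unfiltered table would reach the low to mid-0.7s, although your antigens will shift both figures. The accessibility term won't close the gap completely, probably because composition over a region contains information that exposure lacks. You would then credit the network with a margin that partly came from handicapping its rival.

Give the baseline a background of all non-epitope residues, however deeply buried. Down-weight redundant sequences and add pseudocounts before taking log-odds. Sum over neighbours at Cα distance d with weights of 1 − 0.8d/k, searching the radius k from 4 to 28 Å, and then tune the exposure weight, all within the training folds. Measure the network's advantage, paired by family, against that unfiltered version.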